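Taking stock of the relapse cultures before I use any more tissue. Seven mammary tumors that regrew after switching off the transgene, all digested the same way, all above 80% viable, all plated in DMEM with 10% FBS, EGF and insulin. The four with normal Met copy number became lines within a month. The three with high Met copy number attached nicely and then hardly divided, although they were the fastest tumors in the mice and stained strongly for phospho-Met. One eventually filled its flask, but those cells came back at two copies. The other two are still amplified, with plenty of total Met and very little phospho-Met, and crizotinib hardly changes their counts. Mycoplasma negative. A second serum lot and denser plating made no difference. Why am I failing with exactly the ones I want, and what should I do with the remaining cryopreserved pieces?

Your medium is most likely missing HGF. Amplified Met can still need its ligand, which stroma supplies in the mouse and FBS, EGF and insulin may not replace. That would explain the lost phospho-Met, the indifference to crizotinib and the takeover by two-copy cells. It doesn't hold for every Met-amplified tumor, so check it in yours.

1. Test the two amplified cultures before thawing anything. Give 250 ng/mL recombinant mouse HGF for 10 to 15 minutes and blot for phospho-Met. Then count cells over a week with 0, 10, 50 and 250 ng/mL, with and without 500 nM crizotinib. Growth restored by HGF and blocked by drug would confirm it. Include a normal-copy line, which should be little affected by either.

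2. If that works, thaw one piece into your usual medium with 250 ng/mL HGF from the start, refreshed every two days. The EGF can stay. Keep a smaller culture without HGF for comparison. You may not need this much, so once cells are banked, titrate down to the lowest dose that preserves growth and amplification.

3. If phospho-Met returns without growth, the cultures may have senesced or need matrix. Try one piece as organoids in Matrigel with HGF. If phospho-Met stays low, verify your HGF on a responsive line, then try Matrigel with mammary fibroblasts.

4. Reserve pieces of each tumor for fat pad transplantation into compatible mice, keeping the transgene off. That is your best fallback and replenishes the tissue.

Check Met copy number every few passages, bank early and drop the two-copy culture as a Met model. Run later drug assays with and without HGF, each against its own vehicle control, since ligand-starved cells could look falsely resistant.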